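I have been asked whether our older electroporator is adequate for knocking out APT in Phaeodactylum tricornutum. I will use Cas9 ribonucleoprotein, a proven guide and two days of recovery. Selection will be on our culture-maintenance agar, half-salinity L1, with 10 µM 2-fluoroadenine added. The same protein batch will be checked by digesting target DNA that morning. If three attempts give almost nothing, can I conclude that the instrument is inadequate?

Dead Cas9 is what everyone would suspect, but the digest will test that.

I notice instead that I am borrowing a medium suited to ordinary cells to recover newly edited ones. Success with the former doesn't establish success with the latter, and poor recovery looks just like poor delivery. These plates have no adenine, so they will lose knockouts, and I could condemn a usable instrument.

I will therefore pour the 10 µM 2-fluoroadenine plates with 5 µg/ml adenine. I would never have predicted that a compound harmful to the parent would help mutants lacking its salvage enzyme, and the cause is unknown. Still, it improves recovery substantially and selection continues to work. I will check viability on plain agar, confirm that guide-free cells give no colonies under selection, and assess the instrument by genotyped knockouts from the adenine plates.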